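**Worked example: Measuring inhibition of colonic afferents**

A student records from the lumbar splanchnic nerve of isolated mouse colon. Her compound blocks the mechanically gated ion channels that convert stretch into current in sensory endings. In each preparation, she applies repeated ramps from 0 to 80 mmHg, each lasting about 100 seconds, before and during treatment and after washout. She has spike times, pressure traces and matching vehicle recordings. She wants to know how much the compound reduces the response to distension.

Recordings like these arise when rising pressure stretches the gut wall, opens mechanically gated channels in afferent endings and triggers action potentials. This conversion is rapid and operates throughout even a short ramp.

The length of the ramp becomes a concern when a drug acts on neuropeptide release or signalling. Brief ramps have no detectable substance P component, so such drugs can appear inactive. They call for a slow distension to 120 mmHg over about 10 minutes. The student's compound, however, blocks transduction itself. Her stimulus already engages its target, and she can analyse the recordings she has in the usual way.

1. Confirm that the last pretreatment ramps give similar responses in each preparation. A drifting baseline could be mistaken for a drug effect.
2. Measure resting firing immediately before each ramp.
3. Calculate the firing rate in fixed pressure bins, such as every 10 mmHg, and subtract the resting rate.
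4. Plot this increase against pressure, and find the peak and the area under each curve.
5. Calculate percentage inhibition as 100 × (1 − area during treatment / area before treatment).
6. Apply the same calculation to the vehicle recordings and compare the groups, treating each preparation as one observation. This accounts for changes caused by time and repeated stretching.
7. Check that compliance is unchanged. At a fixed infusion rate, the time needed to reach each pressure should be similar before and during treatment.
8. Examine the washout ramps. Recovery supports a reversible drug effect rather than deterioration of the tissue.

If firing falls more with the compound than with vehicle while compliance stays constant, she can report that it inhibits the afferent response to distension. She should give the size of the effect with its confidence interval. The standard ramp answers her question, and she has no need to repeat the work with longer or stronger distension.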